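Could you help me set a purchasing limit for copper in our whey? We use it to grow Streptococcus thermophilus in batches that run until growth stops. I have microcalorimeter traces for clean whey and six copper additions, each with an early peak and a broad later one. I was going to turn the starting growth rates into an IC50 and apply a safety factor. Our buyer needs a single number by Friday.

Your batches must finish, so base the limit on the most sensitive phase they depend on. Starting rates could give too generous a number, since they miss later damage and can conceal offsetting changes in maximal rate and nutrient affinity.

Begin by graphing power P against total heat released so far, H. Treat the two peaks as successive segments on that axis, dropping the transition and tail. Fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each, obtaining the saturated rate r0, depletion heat H0 and half-saturation constant Hf.

For each phase and addition, work out x = Hf,clean/(Hf,clean + Hf,copper) and y = x·r0,copper/r0,clean. Clean whey gives 0.5 for both. A smaller x shows weaker apparent affinity, while a smaller y shows slower growth at the nutrient level that half-saturates the control.

Find the highest addition up to which both phases stay within the scatter of repeated controls on both coordinates, and apply your safety factor there. State which phase and quantity set the limit. This analysis is only lightly tested, so verify the number with a complete pilot batch.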